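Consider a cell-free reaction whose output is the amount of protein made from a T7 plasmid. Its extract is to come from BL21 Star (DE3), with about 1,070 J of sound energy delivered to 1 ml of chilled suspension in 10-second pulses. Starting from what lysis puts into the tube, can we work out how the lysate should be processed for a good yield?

Sonication must open cells while leaving a lysate that works. With clarification alone, about 540 J/ml outperforms both 270 and 1,070 J/ml, so our lysate lies beyond the useful dose.

If the whole loss were permanent damage, later processing could not help, and the usual omission of run-off for this strain would stand. But run-off, a warm incubation followed by centrifugation, does raise yield at 1,070 J/ml. At least part of the shortfall can therefore be made up, though it does not follow that all of it can.

What might be removable? Conceivably, excess energy frees interfering mRNA, genomic DNA and debris, which run-off breaks down or clears. Alternatively, debris or aggregated protein might only need pelleting. The first hypothesis calls for incubation and a spin, and the second for a spin alone, so performing both satisfies either.

The choice thus depends on energy as well as strain. At 540 J/ml, generally skip run-off. For this lysate, incubate the clarified liquid for 1 hour at 37°C, spin at 12,000 RCF for 10 minutes at 4°C, and freeze the supernatant.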